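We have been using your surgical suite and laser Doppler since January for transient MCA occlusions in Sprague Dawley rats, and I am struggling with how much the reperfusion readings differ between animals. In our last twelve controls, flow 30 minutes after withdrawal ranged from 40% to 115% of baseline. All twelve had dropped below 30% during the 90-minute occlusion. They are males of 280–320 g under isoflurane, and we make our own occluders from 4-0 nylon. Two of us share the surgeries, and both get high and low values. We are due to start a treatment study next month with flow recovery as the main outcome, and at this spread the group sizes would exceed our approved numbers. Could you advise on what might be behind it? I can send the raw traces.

The handmade occluders are my first suspect, given that both surgeons see the same spread. Tips can all occlude adequately yet differ in how much they injure the vessel. I would consider these causes in order:

1. Rough or oversized tips can cause thrombosis, spasm or perforation, leaving flow low. Switch to commercial silicone-coated 4-0 filaments with tips around 0.37–0.39 mm, use each once, and check for subarachnoid blood at necropsy.

2. The probe may shift during withdrawal or repositioning. It samples only about a cubic millimetre, so small movements matter. Glue a holder to thinned skull about 1–2 mm behind bregma and 5 mm lateral, and leave the probe in throughout.

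3. Carotid inflow may differ. Enter through the external carotid stump, reopen the common carotid in every rat, and confirm that it pulses.

4. Blood pressure and carbon dioxide can drift over two hours of isoflurane. Take baseline and reperfusion readings at the same concentration and at 37 °C, ideally with pressure and blood gases.

Please do send the traces, with any occluder and necropsy notes. Abrupt steps during handling suggest probe movement, recovery followed by decline suggests thrombosis, a persistently low plateau suggests obstructed inflow or bleeding, and drift that tracks the anaesthetic suggests physiology.

I would then pilot these changes in about six rats and recalculate your group sizes. Some spread will remain, because at 30 minutes animals can be anywhere between early hyperaemia and delayed hypoperfusion. Prespecifying mean flow over the first hour, with occlusion flow as a covariate and randomisation within surgeon, should help. If the numbers are still too high, laser speckle imaging through thinned skull would let you average across the territory and normalise to the other hemisphere.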